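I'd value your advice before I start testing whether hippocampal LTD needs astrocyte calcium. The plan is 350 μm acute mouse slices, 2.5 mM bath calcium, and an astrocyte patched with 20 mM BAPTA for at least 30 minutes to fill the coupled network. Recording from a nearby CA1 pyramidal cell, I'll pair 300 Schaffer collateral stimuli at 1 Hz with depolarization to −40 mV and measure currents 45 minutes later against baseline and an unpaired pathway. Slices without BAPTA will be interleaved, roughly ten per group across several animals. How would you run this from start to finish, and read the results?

The timing of your two patches matters, because prolonged neuronal dialysis can weaken plasticity. Load the astrocyte first, then patch the neuron and keep a roughly ten-minute baseline in both groups. LTD generally tolerates that well.

BAPTA escaping during pipette approach could also lower extracellular calcium and impair induction. It would need to persist at near-millimolar levels, though, which is unlikely after sealing and 30 minutes of perfusion with 2.5 mM calcium. Just use gentle positive pressure.

I'd run it as planned. Identify a stratum radiatum astrocyte by its negative resting potential and passive currents, and include a gap-junction-permeant dye to confirm spread around the stimulated synapses. Patch control astrocytes with BAPTA-free solution, and verify calcium suppression by imaging in separate slices. Record both pathways near −70 mV, pair one at −40 mV for five minutes, and follow for 45 minutes, rejecting cells whose access resistance changes by over 20%.

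Expect control currents to fall to roughly 50–75% of baseline, with the unpaired pathway stable. Reduced or absent LTD with BAPTA supports a requirement for astrocyte calcium. Intact LTD despite verified buffering argues against one under this protocol, while decline in both pathways suggests rundown or nonspecific depression.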